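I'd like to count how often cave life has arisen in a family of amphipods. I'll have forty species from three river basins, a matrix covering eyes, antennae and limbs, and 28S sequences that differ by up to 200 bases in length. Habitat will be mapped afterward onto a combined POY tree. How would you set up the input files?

Start with what remains undecided when the search begins, namely which observations are comparable with which. If that is settled by the same calculation that weighs your other evidence, errors in the other evidence can spread into the data that should have corrected them.

Cave animals often converge on reduced eyes and long appendages. If your matrix unites them for that reason, direct optimization of whole fragments can shift the 28S alignment to suit, even with equal costs. You would lose the molecular objection and could count too few origins.

So let secondary structure decide homology wherever it can. Align to structural templates, verify stems through compensatory changes, and put the positions that are secure across all species in a prealigned file, with equal costs and gaps as a fifth state. Make a separate unaligned fragment for each uncertain loop or stem, keeping insertions from different helices apart. Give morphology a weight of one. Since it can still tug on the uncertain regions, also map habitat onto a tree from the molecules alone, and report both counts if they differ.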